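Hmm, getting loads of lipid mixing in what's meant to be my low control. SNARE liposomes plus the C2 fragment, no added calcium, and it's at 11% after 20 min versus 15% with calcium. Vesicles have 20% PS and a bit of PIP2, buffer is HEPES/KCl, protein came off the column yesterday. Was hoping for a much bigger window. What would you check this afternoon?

I'd check for stray calcium first, as your buffer has no chelator. With PS and PIP2 present, micromolar contamination can partly activate the C2 fragment, which I'm assuming is synaptotagmin.

Run SNARE liposomes with and without the fragment, each in your current buffer, in 0.5 mM EGTA, and in EGTA plus 1 mM calcium (about 0.5 mM free). Adjust the EGTA stock to pH 7.4, and include protein-free liposomes with the fragment.

- If EGTA lowers the control, it was calcium, so keep EGTA in routinely.
- If the background needs the fragment but survives EGTA, suspect calcium-independent binding to PIP2 and t-SNAREs. Use 150 mM KCl, add 1 mM magnesium, and titrate the fragment down.
- If SNAREs alone give nearly 11%, this is basal fusion with weak stimulation. Check the fragment's A260/A280, since much above 0.7 suggests nucleic acid, which calls for nuclease treatment and cation exchange. Otherwise, lower the SNARE density.
- If protein-free liposomes respond too, suspect clustering or aggregated protein. Spin the fragment hard and use less.

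Compare the first minute or two as well, because both reactions may be nearing a plateau by 20 minutes. Injecting calcium after five minutes in EGTA shows the trigger most clearly. If the window stays narrow, make the next batch with 15% PS and PIP2 only in the t-SNARE vesicles.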